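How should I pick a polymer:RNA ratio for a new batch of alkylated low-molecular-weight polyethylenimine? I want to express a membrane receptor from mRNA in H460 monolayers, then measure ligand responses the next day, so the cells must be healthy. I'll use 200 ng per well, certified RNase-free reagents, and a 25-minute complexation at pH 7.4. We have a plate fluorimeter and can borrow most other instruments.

Best answer: People tend to fret about degradation, but your RNase-free reagents address that. The harder matter is that one ingredient has two jobs, capturing the cargo and keeping the resulting particles suspended, and the second may take considerably more of it. Where only the first is accomplished, particles grow large. They probably then sink onto attached cells and deliver an outsized dose, since at equal density a 1,000 nm particle settles about eleven times faster than a 300 nm one.

Your fluorimeter will report binding and expression, and both could steer you to a low ratio that produces plenty of receptor in injured cells. You might then mistake their poor responses for a property of the receptor.

With lipid-modified polycations, such a ratio can aggregate even at nearly complete encapsulation and over +40 mV, and prove more toxic as well as more potent than one with much more polymer. So borrow a light-scattering instrument before judging which is safe.

Find where dye exclusion levels off, then prepare that ratio and about two, four and eight times it, all with 200 ng of RNA. Measure diameters at 25 minutes, preferably also in medium, and test viability. Remake anything micron-sized at around pH 5.4 with the same amounts, including buffer-only and polymer-only wells. If size falls and the cells recover, aggregation is implicated. Acidic mixing can weaken delivery, so look first among the higher, dispersed, well-tolerated ratios, and choose by the ligand response.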